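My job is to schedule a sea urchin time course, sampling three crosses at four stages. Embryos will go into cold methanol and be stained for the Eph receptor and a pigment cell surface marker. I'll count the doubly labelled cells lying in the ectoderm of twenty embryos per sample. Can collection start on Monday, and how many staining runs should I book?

Everything rests on one fixation chemistry, which gives me pause. A fixative can lose delicate parts of a cell and leave a believable remainder. If this were the ligand Ephrin, methanol or routine formaldehyde would cost me the basal cytonemes, the threads holding most of its signal. To map that, I'd need 20 minutes in formaldehyde with PIPES, EGTA and magnesium, and time for a pilot.

That trouble requires a target whose signal the fixative fails to keep, though. Mine are the receptor and the pigment cell marker, and methanol works for both. There is no reason to set aside days for comparing fixatives.

I'll start on Monday with cold methanol and book three runs, one per cross, each with all four stages handled identically.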